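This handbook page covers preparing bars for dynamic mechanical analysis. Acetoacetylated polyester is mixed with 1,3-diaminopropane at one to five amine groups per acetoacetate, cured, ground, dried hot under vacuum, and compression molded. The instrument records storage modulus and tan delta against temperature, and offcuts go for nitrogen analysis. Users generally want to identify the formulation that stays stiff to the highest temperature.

1. Mold bars at closely spaced ratios from 1 to 2.5, because Tg should peak near stoichiometry. Surplus diaminopropane, bound at one end, apparently cyclizes onto its own enamine, giving a six-membered aminal that resists vacuum drying and connects no chains.
2. Rank bars by tan delta peak temperature and rubbery modulus. Nitrogen can look stoichiometric despite lost crosslinks, since the rings contain it too.
3. Repeat with a long diamine, which should give a plateau. This comparison matters because the ring explanation is only probable and may not carry over to your polyester.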